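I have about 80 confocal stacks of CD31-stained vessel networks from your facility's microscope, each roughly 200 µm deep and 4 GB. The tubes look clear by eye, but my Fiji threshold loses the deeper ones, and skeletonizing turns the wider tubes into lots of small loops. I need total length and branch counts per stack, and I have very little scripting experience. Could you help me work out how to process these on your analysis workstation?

Yes, and you can do it in Fiji with little scripting. Signal fading with depth probably explains the lost tubes. The loops arise because CD31 outlines the walls, so you need solid tubes before skeletonizing.

Start with a crop of one stack and check its voxel calibration. Downsample to about 2 µm in each direction, provided the thinnest tubes stay at least three voxels wide. Apply a 3D Gaussian blur of one voxel, convert to 8-bit and try Auto Local Threshold with Phansalkar, using a radius larger than your widest tube's. Avoid equalizing each slice, which amplifies noise in empty ones.

Enable the IJPB-plugins update site for MorphoLibJ. Apply 3D closing with a radius of two or three voxels, fill holes and remove small specks. Open-ended lumens may need filling slice by slice, but check that this doesn't fill spaces between vessels.

Run Skeletonize (2D/3D), then Analyze Skeleton with detailed information on. Sum branch lengths and count branches, using one cutoff for terminal spurs, around 10 to 20 µm. If thresholding still fails, train ilastik on shallow and deep regions, painting lumens as vessel.

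Compare against a few hand-traced regions, then capture the steps with the Macro Recorder and run them through Process, Batch, Macro, saving each results table and skeleton. Work from the local drive, ideally with at least 32 GB of RAM.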